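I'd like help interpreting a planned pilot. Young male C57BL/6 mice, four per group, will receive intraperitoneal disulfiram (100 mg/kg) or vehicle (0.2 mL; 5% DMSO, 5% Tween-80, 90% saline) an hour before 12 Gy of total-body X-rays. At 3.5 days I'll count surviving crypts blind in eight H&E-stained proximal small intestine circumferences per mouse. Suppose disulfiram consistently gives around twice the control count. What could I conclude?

You could conclude that disulfiram pretreatment roughly doubles the number of surviving proximal intestinal crypts after 12 Gy in these mice, which is good pilot evidence of radioprotection.

DMSO can scavenge radicals, but your 10 μL amounts to roughly 0.4–0.5 g/kg, whereas substantial protection generally takes several grams per kilogram. Both groups also receive the same amount, so it cannot account for the twofold difference.

Day 3.5 is the standard time for counting regenerating crypts, and blind scoring makes a consistent doubling persuasive. Average the eight circumferences within each mouse and analyse four values per group. The result would justify a larger experiment across several radiation doses to quantify the protection.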